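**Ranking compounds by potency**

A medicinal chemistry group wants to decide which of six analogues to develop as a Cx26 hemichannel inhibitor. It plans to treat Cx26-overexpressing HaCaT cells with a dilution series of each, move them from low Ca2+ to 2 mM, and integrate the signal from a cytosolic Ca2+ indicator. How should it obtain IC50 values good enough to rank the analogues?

A potency estimate depends on the span between uninhibited and fully blocked responses, and here the starting Ca2+ strongly affects that span. Cells held at 60 µM answer add-back with a brief spike and then a broad wave. Cells held at 20 µM, a tempting choice for opening more channels, produce no wave. Much of the integrated signal is lost, so noise takes up more of the span and the ranking becomes unreliable.

Cultures should therefore spend 15 minutes in 60 µM Ca2+ at room temperature. After a baseline recording, 2 µL of 1 M CaCl2 is added to 1 mL beside the imaged field, and recording continues for ten minutes. Each run needs vehicle controls and a validated hemichannel blocker. From the baseline-subtracted areas, calculate:

Inhibition (%) = 100 × (vehicle area − test area) / (vehicle area − blocker area)

Traces driven below baseline cannot be scored this way. Fit inhibition against log concentration, and rank the analogues using runs from 60 µM whose vehicle controls show the wave and stand clearly apart from the blocked controls.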